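Read the flasks hastily, and you would say that pyoverdine, a bacterial iron-scavenging pigment, only discourages its own production. But with ferric chloride in neutral phosphate medium, the controls are short of iron and already pouring out pigment. Fresh ferrous sulfate quiets them, and added pyoverdine then proves to be a stimulus.

Now ask AlphaFold 3 to model a G protein-coupled receptor without its signalling partner. It can tuck the receptor's own floppy tail into the partner's socket, probably propping it open. Bacteria and software share no mechanism, yet in each the condition with nothing added furnishes its own version of the missing ingredient.

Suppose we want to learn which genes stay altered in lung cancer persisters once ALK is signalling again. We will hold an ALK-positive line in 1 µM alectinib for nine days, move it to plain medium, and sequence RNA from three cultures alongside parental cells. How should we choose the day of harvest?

We too need a condition defined by an absence, and leaving something out achieves little if the sample still provides it. Our equivalent of the pigment or the tail is leftover inhibition, perhaps from alectinib held inside the cells. Harvest too soon, and we will mistake the ordinary effects of silenced ALK for a lasting memory of treatment.

You can swap an iron salt or trim a tail from the input. We have to wait, and tolerance itself fades while we do.

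So remember that drug-free medium does not guarantee active ALK. Expect suppression after one day and recovery by day 15, with the interval uncharted. Blot phosphorylated and total ALK on days 0, 1, 3, 7 and 15, beside parental cells and persisters kept on drug. Harvest at the earliest return to the parental ratio, and use sister wells to confirm ALK activity and recheck tolerance that day.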